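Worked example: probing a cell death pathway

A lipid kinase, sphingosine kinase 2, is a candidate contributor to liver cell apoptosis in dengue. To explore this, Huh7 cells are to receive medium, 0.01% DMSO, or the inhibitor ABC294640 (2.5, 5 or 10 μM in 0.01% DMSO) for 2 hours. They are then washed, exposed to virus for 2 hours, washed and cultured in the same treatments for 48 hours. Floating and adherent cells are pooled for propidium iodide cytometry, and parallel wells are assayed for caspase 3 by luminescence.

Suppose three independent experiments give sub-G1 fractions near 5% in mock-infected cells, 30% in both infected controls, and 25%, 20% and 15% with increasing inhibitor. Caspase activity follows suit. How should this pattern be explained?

I picture myself as an Huh7 cell, taking up inhibitor for two hours and making less sphingosine-1-phosphate. The wash relieves that inhibition while virus enters, but the drug returns long before I commit to apoptosis. If I later die and detach, pooling ensures that I am still counted.

Could the treatment itself be harming me? DMSO at 0.01% is far below troublesome levels, and the matching infected controls show that it adds nothing. Inhibitor toxicity should push me towards sub-G1, yet that fraction falls. Having fewer neighbours could dim the caspase signal, but would not by itself halve the proportion of us with fragmented DNA. That would take extensive hidden cell destruction, which is unlikely at these doses.

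Might I simply contain less virus? The drug is present during replication, so this is possible, although it would change how I am protected without undoing the protection.

I read the pattern as real, dose-dependent suppression of dengue-induced apoptosis. At 10 μM, death above background falls from 25 to 10 percentage points, a 60% reduction, consistent with a pro-apoptotic contribution from sphingosine kinase 2. Knockdown would confirm the target, and viral antigen staining would help distinguish reduced death signalling from reduced infection.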